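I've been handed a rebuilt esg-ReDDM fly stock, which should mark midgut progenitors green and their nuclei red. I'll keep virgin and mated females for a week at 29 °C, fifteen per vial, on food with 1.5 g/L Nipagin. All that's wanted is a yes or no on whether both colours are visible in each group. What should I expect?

These groups will treat their food differently, and that can give a control an unplanned stimulus. Virgin vials sometimes turn slimy, probably for lack of larvae working the surface. The microbes can then drive up gut renewal and mask the response to mating.

That could well happen this week, but to mislead me it needs a conclusion that rests on how much renewal there is. Mine rests on whether the labels appear. Quiet and stressed guts both contain progenitors, so extra division would change the number of marked cells without changing my answer.

If the stock is right, I expect green progenitors with red nuclei in both groups. I'll use the ordinary food, image both channels on day seven and record each colour as present or absent.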